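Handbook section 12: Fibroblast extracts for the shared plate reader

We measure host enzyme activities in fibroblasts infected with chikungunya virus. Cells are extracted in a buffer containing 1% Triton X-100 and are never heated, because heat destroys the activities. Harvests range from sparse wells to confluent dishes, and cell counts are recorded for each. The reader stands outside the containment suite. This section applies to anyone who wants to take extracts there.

1. Qualify the complete buffer on infected fibroblasts, in triplicate, at the most cells and least volume allowed. This step is decisive, because a reagent that destroys free virions can fail on cells.
2. Include 0.5% NP-40 for 30 minutes as a separate candidate, and never assume that harsher means safer. Hantavirus in cells can withstand unheated 1% Triton or SDS yet become undetectable in NP-40. Support for that pattern is slim, and chikungunya may differ.
3. Dilute and concentrate twice through 100-kDa filters, because leftover detergent harms the indicator cells.
4. Carry saline-treated infected cells through the same steps, and add a little virus to processed uninfected extract. Both must yield virus, or filtration losses and retained micelles could explain a negative.
5. Grow the retained material on fresh cells for at least 7–9 days, ideally passaging further, so that rare survivors multiply. Read the supernatants by immunostained plaque assay.
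6. Reject any buffer with a positive replicate, however weak, since titres after growth do not measure killing.
7. Obtain biosafety approval before moving extracts. It covers only the conditions tested.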